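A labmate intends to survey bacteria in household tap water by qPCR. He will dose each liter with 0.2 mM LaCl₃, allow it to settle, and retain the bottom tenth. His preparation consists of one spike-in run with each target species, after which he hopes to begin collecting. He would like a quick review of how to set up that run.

Most people would spike autoclaved water for a clean background. However, capture can be good there while non-autoclaved tap water gives only about 10%, meaning no enrichment. Adding 20 mM sodium bicarbonate before the lanthanum improves this, to a degree that depends on species, though not necessarily in every supply. He should spike the actual water, unautoclaved, and compare duplicates with and without bicarbonate, calculating the floc's share of total qPCR copies across both fractions. He should skip bicarbonate if lanthanum alone exceeds 60%, and adopt it wherever it clearly lifts a share near 10%.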